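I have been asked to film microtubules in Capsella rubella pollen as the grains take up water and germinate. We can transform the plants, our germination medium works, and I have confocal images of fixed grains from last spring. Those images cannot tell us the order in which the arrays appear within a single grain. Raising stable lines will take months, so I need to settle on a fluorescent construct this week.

In the related Arabidopsis, tagged tubulins stay largely diffuse in grains, even pollen isoforms expressed from native promoters in their own mutants. EB1 fusions fail too. I will therefore start with LAT52::mCherry-MBD, the MAP4 microtubule-binding domain tagged at its N-terminus, which labels Arabidopsis grains and tubes. I want a moderately bright line, since binding domains can bundle microtubules. Results elsewhere are mixed and Capsella may differ, so I must check both stages against anti-β-tubulin staining of wild-type pollen and confirm normal germination, tube growth and fertility.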